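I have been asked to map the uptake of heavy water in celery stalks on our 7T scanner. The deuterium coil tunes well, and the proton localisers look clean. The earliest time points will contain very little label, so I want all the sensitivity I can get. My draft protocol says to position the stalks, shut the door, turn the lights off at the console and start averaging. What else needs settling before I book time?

The console may leave the lighting drivers powered and emitting near 46 MHz, which proton images cannot rule out. Toggling the lamps would miss noise present both ways. I will have facilities identify the lighting breaker, possibly in the technical room, and confirm that switching it is permitted and spares safety systems. Then I will repeatedly record deuterium noise, without transmitting and at fixed settings, with lights on, lights off and breaker off. Breaker-off is my reference. The benefit here is unknown, but unless the console setting proves equally quiet, the breaker stays off for every acquisition.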